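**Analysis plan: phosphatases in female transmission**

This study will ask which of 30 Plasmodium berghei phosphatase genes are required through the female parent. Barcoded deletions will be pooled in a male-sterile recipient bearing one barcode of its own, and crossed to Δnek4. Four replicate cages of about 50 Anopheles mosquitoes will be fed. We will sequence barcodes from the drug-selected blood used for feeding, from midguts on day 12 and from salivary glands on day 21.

The customary analysis ranks changes in target abundance straight away, which assumes without testing that the recipient's mutation is neutral after fertilization. Δmap2 illustrates the risk, since its barcode tends to be stable at 50% in blood but depleted and inconsistent in oocysts and sporozoites.

**Recipient.** We will use Δhap2. Because support for this preference is limited, a pilot extending to salivary glands will precede the screen.

**Acceptance.** For every cage and stage, we will report B/(B + T), where B is background reads and T is all target reads. Values should remain near 50%, with blood replicates defining the expected spread. A decline or erratic values at either mosquito stage will prompt a change of recipient, and will not be presumed to be a sequencing failure.

**Scoring.** Once the recipient passes, each target's fraction of T will be compared with its fraction in the corresponding blood meal. Targets starting below about 1% will be flagged as unreliable.

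**Interpretation.** Hits will require clonal confirmation. Unchanged targets will not be called dispensable, because the paternal allele may rescue them.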